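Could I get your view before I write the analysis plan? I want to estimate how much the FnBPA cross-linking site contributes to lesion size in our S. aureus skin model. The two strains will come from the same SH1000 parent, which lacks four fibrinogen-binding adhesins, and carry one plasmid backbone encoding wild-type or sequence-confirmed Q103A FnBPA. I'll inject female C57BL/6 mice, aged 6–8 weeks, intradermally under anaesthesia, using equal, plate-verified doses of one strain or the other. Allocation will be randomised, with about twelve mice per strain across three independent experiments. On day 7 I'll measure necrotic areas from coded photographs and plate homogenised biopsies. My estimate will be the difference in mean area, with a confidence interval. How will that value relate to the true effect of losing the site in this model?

I start with the inoculum, where the strains share a parent, a backbone and a verified dose. Could they still secrete different amounts of alpha-toxin? That toxin drives necrosis, so a substantial difference would matter. But it would need something like a chance agr mutation picked up during construction, since one substitution in a surface adhesin offers no obvious route to changing toxin output. That is possible but unlikely, and comparing haemolysis of the stocks is a cheap reassurance.

Next I follow the plasmid into skin, where selection ends. Bacteria that lose it stop making either FnBPA, so extensive early loss would make the groups more alike. However, the shared backbone should be lost at similar rates, the inoculum already carries the protein, and much of the necrosis is established in the first few days. Modest loss by day 7 would therefore change little. Plating the biopsies with and without selection will show how much occurred.

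The protein then reaches the cell wall. Q103A leaves the sorting signal and the fibrinogen-binding domains intact, so I expect similar display and docking, with cross-linking at that site removed. Any resulting change in bacterial survival, local toxin accumulation or inflammation is part of the effect being estimated. For that reason I would not adjust lesion area for day 7 bacterial counts. At the last step, coded photographs capture surface necrosis equally in both groups, provided mice with no lesion stay in as zeros.

I expect the difference in means to be an approximately unbiased estimate of the effect of losing the site on day 7 necrotic area in this model. I would fit strain with experiment as a blocking factor. With twelve mice per group, the 95% interval will extend roughly 0.85 within-group standard deviations either side, so precision is the main limit. The estimate applies to this adhesin-deficient, plasmid-expressing background.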